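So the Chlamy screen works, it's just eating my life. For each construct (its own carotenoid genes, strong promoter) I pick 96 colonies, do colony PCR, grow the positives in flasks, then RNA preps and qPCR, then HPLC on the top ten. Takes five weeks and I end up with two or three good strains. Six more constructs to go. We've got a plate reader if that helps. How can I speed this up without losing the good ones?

Screen for pigment first, in plates, and save PCR and qPCR for the winners. Nuclear transgenes in Chlamy are often silenced or truncated, and transcript is a poor guide to carotenoid content, so your slowest steps may even be discarding good strains.

Pick 96 to 192 colonies per construct into 200 µl of TAP in 96-well plates, with about six parental or empty-vector wells on each, and keep an agar replica. Grow for four or five days, then dilute about 1:20 and grow for three more to even out the cultures. Keep the plates humid and rotate them, since uneven light changes pigments.

Pellet the cells, extract in 80% acetone in dim light, spin again, and promptly read the supernatant at 470, 647, 663 and 750 nm. Use polypropylene for extraction and a solvent-resistant plate for reading, because acetone clouds polystyrene. Subtract the 750 reading and calculate carotenoids with the Lichtenthaler equations, correcting for path length. Rank both per chlorophyll and per culture OD750, so that chlorophyll-poor clones don't fool you. Retest the top 15 to 20 in triplicate in 24-well plates, then run HPLC on the best eight to ten. That should take about three weeks from picking, and you can run three constructs at once.

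The catch is that absorbance can miss a change in composition, which is what a cyclase or hydroxylase may give you. For those, keep the colony PCR and take small cultures straight to a short HPLC run. If you're willing to reclone, a fluorescent fusion lets you rank expression on the reader, while a ble-2A fusion with zeocin selection enriches for expressers. UVM4 or UVM11 hosts also help if hits stay scarce.

Before switching, run your existing good and poor strains through the plate assay blind. If it finds the good ones, you can trust it with the rest. Recheck new winners after a month of subculture, as expression can fade.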